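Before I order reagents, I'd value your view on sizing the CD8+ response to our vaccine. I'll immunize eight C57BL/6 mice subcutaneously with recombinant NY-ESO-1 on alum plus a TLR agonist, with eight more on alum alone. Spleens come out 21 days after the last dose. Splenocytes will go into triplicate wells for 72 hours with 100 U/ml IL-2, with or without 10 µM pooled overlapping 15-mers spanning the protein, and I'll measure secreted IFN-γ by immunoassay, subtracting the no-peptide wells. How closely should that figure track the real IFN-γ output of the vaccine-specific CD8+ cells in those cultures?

The immunoassay measures all IFN-γ accumulated in the well, whichever cell made it. Attribution to CD8+ cells therefore depends on the stimulus being selective, and overlapping 15-mers are not. They load readily onto MHC class II, here I-Ab, while generally needing trimming for efficient presentation on class I.

For the figure to track CD8+ output, the CD4+ contribution would have to be small. This vaccine favours the opposite. Recombinant protein on alum enters mainly the class II pathway, and although a TLR agonist can improve cross-presentation, it also promotes IFN-γ-secreting Th1 cells. An inbred strain offering only Kb and Db may also present few useful class I epitopes from such a small protein. Even with no vaccine-specific CD8+ cells, the experiment could show strong peptide-dependent IFN-γ and a clear advantage over alum alone.

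Three days in 100 U/ml IL-2 adds a second, probably smaller, contribution from NK cells and other bystanders. Subtracting no-peptide wells removes what IL-2 induces alone, but not the extra secretion triggered by cytokines from responding T cells and the antigen-presenting cells they activate, because that occurs only with peptide.

The figure will therefore probably overstate CD8+ output substantially, possibly by severalfold or more, and may not even rank the groups correctly for CD8+ activity. It is best described as total peptide-induced IFN-γ, likely dominated by CD4+ cells. To size the CD8+ response, order reagents for intracellular staining of IFN-γ with CD3, CD4, CD8 and a viability dye, using about six hours of peptide stimulation with brefeldin A added after the first hour or two. If secreted output is essential, culture purified CD8+ cells with peptide-pulsed naive antigen-presenting cells.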